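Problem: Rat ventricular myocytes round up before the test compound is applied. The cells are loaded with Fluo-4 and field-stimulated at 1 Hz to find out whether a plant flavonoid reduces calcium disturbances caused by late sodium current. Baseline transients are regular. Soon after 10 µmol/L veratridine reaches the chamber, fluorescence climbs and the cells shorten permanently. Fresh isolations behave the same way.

Such traces arise when sodium enters with every beat and sodium/calcium exchange turns the buildup into irreversible calcium overload. Because intact cells amplify slight channel modification, doses borrowed from voltage clamp can be a hundredfold too high or more.

Restart with fresh cells near 20 nmol/L veratridine. Record continuously and count peaks between stimuli, allowing a few minutes for them to appear. Reduce the dose if cells progressively shorten, and increase it slightly if they remain regular. This starting value rests on limited mouse evidence, so confirm that your rat cells sustain extra peaks and survive the full protocol.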